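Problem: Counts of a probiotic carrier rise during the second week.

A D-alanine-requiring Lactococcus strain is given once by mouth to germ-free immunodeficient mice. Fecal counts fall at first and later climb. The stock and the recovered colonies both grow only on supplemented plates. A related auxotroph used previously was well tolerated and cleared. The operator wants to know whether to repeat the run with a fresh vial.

A fresh vial is unlikely to help. Continued dependence on D-alanine argues against reversion, but the strain may be growing on traces from its surroundings, including feed. Plates containing either plenty or none cannot detect this.

1. Wash the current and previous strains twice to remove carried-over supplement.
2. Inoculate equal numbers into defined medium with no D-alanine and with twofold dilutions from the normal supplement level. Use duplicates in three independent experiments.
3. Plot net doublings, log2(final/initial viable count), against concentration. Identify where each strain first exceeds its zero control and where it plateaus, widening the range if necessary.
4. If the current strain needs far less, treat it as replicating and use the more stringent one where containment matters.
5. Pilot the chosen strain and dose in the intended mice and wild-type controls for at least four weeks, with humane endpoints. Monitor counts, auxotrophy and inflammation.

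No safe threshold is established, and titration alone cannot prove what feeds the bacteria in the gut.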